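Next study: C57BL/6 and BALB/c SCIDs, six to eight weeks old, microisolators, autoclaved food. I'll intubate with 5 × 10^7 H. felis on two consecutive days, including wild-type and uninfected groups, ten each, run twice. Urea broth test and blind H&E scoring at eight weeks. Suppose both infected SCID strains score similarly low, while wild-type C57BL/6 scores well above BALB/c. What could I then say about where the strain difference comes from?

Suppose your conclusion proved wrong although every control behaved. One hidden culprit could be SCID leakiness, since uninfected animals won't reveal a few lymphocytes capable of responding to Helicobacter. Your mice will be only 14 to 16 weeks old at the end, however, and leakiness should add inflammation. It could complicate unexpectedly high SCID scores, but it is a poor explanation for both strains scoring low.

Another is poor colonisation, because urea broth establishes presence much better than load. The SCIDs would need to carry too few bacteria to provoke gastritis while still testing positive. That is unlikely with this inoculum, as mice lacking lymphocytes generally carry at least as much H. felis as wild types.

The more credible error would come in interpretation. Two scores near the floor cannot show that the strains' innate responses are equivalent. A difference in dendritic cells, macrophages or epithelium might become visible only when T cells amplify it, and removing lymphocytes would erase that just as effectively as a difference within the lymphocytes themselves. This limits the wording without undermining the comparison.

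With infection confirmed, you could say that the greater gastritis in C57BL/6 at eight weeks depends on adaptive immunity, and that innate and epithelial differences alone are insufficient to produce it. A difference in the T-cell response is the likeliest route, although SCID removes B cells too. Showing that the responsible genetic difference acts within lymphocytes would take a further experiment, such as reciprocal transfers between MHC-matched versions of the two backgrounds.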